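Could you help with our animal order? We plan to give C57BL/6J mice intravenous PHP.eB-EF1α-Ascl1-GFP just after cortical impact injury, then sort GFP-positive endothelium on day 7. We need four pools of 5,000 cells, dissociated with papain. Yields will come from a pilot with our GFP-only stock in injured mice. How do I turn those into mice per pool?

Strain is the usual concern with PHP.eB, but C57BL/6J mice carry the receptor it needs. My concern is that you would measure yield with one construct and spend it on another. A payload can change which cells show expression, even when the delivery vehicle stays the same.

After stroke, endothelium makes up about half the cells labeled by GFP alone at day 7, but roughly 1% with NeuroD1 aboard. The evidence is thin and the cause unknown, so for Ascl1 and trauma this is only a suspicion. A similar shift would leave your pools far short.

Matching capsid and promoter doesn't make a reporter a reliable guide, so pilot Ascl1-GFP itself in injured mice at your intended dose, route and timing, beside injured and healthy GFP-only groups. Co-stain for GFP, CD31 and Ascl1 on days 3 and 7, and confirm recovery by cytometry. Multiply GFP-positive cells recovered per mouse by the endothelial fraction, both from the day-7 Ascl1 group. Divide 5,000 by that product and round up for mice per pool.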